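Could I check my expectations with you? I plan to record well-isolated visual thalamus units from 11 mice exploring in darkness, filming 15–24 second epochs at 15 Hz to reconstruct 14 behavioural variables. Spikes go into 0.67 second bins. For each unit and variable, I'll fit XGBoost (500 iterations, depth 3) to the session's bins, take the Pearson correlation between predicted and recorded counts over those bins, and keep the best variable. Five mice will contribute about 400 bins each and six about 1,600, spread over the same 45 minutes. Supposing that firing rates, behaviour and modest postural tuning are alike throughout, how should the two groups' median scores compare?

The step that matters most is that you fit and score on the same bins. Correlation between predicted and observed values is a fair measure for a model with few parameters relative to the data, or for predictions on unseen data. You have neither. Five hundred depth-3 trees provide up to 4,000 leaves, enough to carve even one continuous variable into tiny intervals and memorise much of the spike-count noise.

How much gets memorised depends on the number of bins. For a unit with no tuning, the training correlation is roughly the square root of the effective number of parameters divided by the number of bins. With an illustrative 100 effective parameters, that gives 0.5 for 400 bins and 0.25 for 1,600. The real flexibility depends on your learning rate and will grow somewhat with the data, and at default settings both scores could be considerably higher. This is as large as modest postural tuning, or larger.

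Slow drift in firing and behaviour can also create chance associations, and choosing the best of 14 variables adds further optimism. Both groups span the same 45 minutes, so drift should affect them broadly alike. It matters for claiming that a unit is tuned, but it won't offset the fourfold difference in data.

Expect the five mice with 400 bins to have a clearly higher median score, plausibly by a tenth or a few tenths, despite identical biology. You would see that ordering even with shuffled spike counts. To fix it, hold out whole epochs or longer blocks, choose the variable and stopping point within the training data, and score only held-out predictions. Compare those with circularly shifted spikes run through the same pipeline. Held-out scores will be much lower and may favour the 1,600-bin mice, whose models learn better, so subsample those mice to about 400 bins by whole epochs. The medians should then be similar.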